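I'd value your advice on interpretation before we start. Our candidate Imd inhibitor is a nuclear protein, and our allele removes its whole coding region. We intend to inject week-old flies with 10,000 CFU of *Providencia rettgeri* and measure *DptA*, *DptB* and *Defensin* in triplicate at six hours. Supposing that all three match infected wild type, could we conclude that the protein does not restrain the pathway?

A reviewer might ask about residual protein function, but a complete deletion rules that out. My concern is that your argument rests on outputs staying level while they are being driven strongly, in one case from two directions. An output can stay level because it is already at its maximum, or because a second input supports it by a route that the missing inhibitor never controlled. Agreement among several such outputs adds little.

Your Diptericins are probably in the first position, though the ceiling has not been proved. *Defensin* risks the second, since it depends on both Imd and Toll with this bacterium, despite relying on Imd alone with *Listeria*. All three would err toward no effect, and you might abandon a true inhibitor.

So you could not draw that conclusion. In this infection, Diptericins can overlook a lost negative regulator altogether, and *Defensin* can overlook one such as Pickle, which represses only transcription driven by Relish alone. *Attacin D* can expose both kinds of omission, so make it your main measurement, relative to infected wild type. A rise in both *AttD* and *Defensin* would fit general restraint, whereas *AttD* alone would hint at Relish-only selectivity. Findings vary between laboratories, so include a *pirk* mutant, and give weight to a flat *AttD* result only if that control rises. Confirm any increase by rescue or over a deficiency.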